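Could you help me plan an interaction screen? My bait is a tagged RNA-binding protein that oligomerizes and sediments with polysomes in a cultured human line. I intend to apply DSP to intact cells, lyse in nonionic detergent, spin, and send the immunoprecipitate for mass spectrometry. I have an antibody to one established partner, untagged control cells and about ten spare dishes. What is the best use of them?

First find out how little DSP you must use to keep the bait in solution. Assign eight matched dishes to 0, 0.5, 1, 5, 10, 25, 50 and 100 µM, with 10 µM as your provisional choice. Routine doses near 1 mM may lock a bait like yours into networks that the spin removes, and modest reductions can remain far too high. This expectation rests on an FMRP fragment, so your protein may differ.

Treat washed cells in a fixed volume of PBS with freshly dissolved DSP for 30 minutes at room temperature. Quench for 15 minutes in 20 mM Tris, pH 7.5, then lyse and centrifuge. Measure bait and partner on reducing blots, loading equal cell equivalents of pellet and supernatant. Adopt the largest dose at which neither pellet-to-supernatant ratio has clearly increased from baseline.

Spend the last two dishes comparing partner recovery at that dose and at zero, and check for crosslinked species on a non-reducing gel. Once bait enrichment is confirmed, screen at least three replicates against identically treated control cells.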